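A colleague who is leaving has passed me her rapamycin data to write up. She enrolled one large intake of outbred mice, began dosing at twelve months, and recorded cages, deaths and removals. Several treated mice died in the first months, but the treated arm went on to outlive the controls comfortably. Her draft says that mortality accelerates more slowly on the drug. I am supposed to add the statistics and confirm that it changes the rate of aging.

Those early treated deaths, in a single intake, catch my attention. Under a Gompertz model, log HR(t) = Δlog(a) + Δb·t. Early losses push the fitted baseline a upward, and the slope b must then flatten to accommodate the overall benefit. That can look like highly significant slowing of aging, yet disappear in another intake with much the same hazard ratio. Even a cage bootstrap would miss this variation between cohorts.

First, I will make the survival curves and Cox hazard ratio the headline results.

Second, I will keep the mice alive at twelve months, set that as time zero in both arms, and use flexsurv to run `flexsurvreg(Surv(t, event) ~ drug, anc = list(shape = ~drug), data = d, dist = "gompertz")`.

Third, I will show each arm's baseline hazard (the rate) next to its doubling time (ln(2) divided by the shape), with intervals, captioned as applying to this intake.

Fourth, I will draw the fits over the Kaplan–Meier curves, refit with entry delayed past the early months, and refit again with the longest lives censored. If a and b move in opposite directions, I will suspect compensation before proposing that the drug harms early and helps late. These checks are reasonable but unvalidated, and passing them does not replace replication.

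Fifth, and most importantly, I will remove the classification from her draft regardless of the P value. It will say that rapamycin prolonged survival and that the division between slope and baseline remains to be replicated.

Finally, I will propose an independent intake, fit it separately, and compute z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), with the equivalent for Δlog(a). Her claim goes back in only if the slope falls again by a similar amount. Calling baseline unaffected would additionally take narrow intervals around zero. I will record chow and housing too, because a disagreement could reflect real conditions as well as the fitting.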